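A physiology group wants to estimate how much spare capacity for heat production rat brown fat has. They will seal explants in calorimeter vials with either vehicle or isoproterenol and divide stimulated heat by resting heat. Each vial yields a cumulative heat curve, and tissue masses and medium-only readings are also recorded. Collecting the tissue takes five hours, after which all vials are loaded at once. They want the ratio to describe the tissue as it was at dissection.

Over a fixed window, a vial releases heat Q = mq + b, where m is tissue mass and b is the blank. Heat per gram is therefore q = (Q − b)/m.

Let fresh tissue give basal output B and stimulated output S. If waiting preserves fractions r and s of these, then:

Measured ratio = (s/r) × (S/B).

Treating every sample alike cancels the storage effect only if r equals s. In mouse brown fat kept on ice, even in mitochondrial preservation buffer, r can fall to about one half despite rewarming, while s stays near one. The ratio rises, so a vigorous response cannot certify the baseline.

The remedy is to keep r near one. For mouse tissue, immediate immersion at 37 °C in high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin achieves this for up to six hours.

That needs validating in rats. Hold some pieces warm for five hours, load them beside comparable freshly dissected pieces, and estimate r = basal q(held)/basal q(fresh). Proceed if its confidence interval excludes losses large enough to matter.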